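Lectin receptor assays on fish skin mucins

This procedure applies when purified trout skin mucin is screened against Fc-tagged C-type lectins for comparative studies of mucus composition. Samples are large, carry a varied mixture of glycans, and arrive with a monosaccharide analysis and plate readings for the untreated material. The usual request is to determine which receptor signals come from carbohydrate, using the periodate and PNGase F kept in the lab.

1. Record an expected direction for every receptor. Strong binding to terminal sugars should weaken after periodate. Weak binding despite an abundant matching sugar may strengthen, because residues without vicinal diols survive and may become more accessible. Oxidized mucin is therefore unsuitable as a blank.

2. Plate native and mock-treated mucin beside a range of periodate doses. Exposure of inner residues is an unproven explanation, and the response of each mucin must be measured.

3. Include a PNGase F digest and a matched sample without enzyme. Little change is unsurprising, since the enzyme leaves the O-glycans that dominate mucins.

4. Probe coated wells with several labeled lectins to see which sugars remain. Oxidized protein itself may be hard to label or resolve on gels.

5. Investigate every increase. Try other Fc-tagged receptors and an oxidized nonbinding glycoprotein, reduce leftover aldehydes, and test inhibition by EDTA and competing sugar on the oxidized mucin. These checks distinguish recognition from chemical sticking.

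6. Label both treatments as partial, because remaining binding may still involve glycans.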